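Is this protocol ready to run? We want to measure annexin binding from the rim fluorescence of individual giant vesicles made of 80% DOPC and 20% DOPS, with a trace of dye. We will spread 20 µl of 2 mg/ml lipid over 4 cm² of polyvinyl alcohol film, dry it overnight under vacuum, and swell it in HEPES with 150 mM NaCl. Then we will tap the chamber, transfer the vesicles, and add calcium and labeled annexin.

Best answer: I would run one pilot first. You are relying on a knock to deliver separate objects, and that depends on their having grown separately. Where growth conditions pack them together on their support, the same knock tends to dislodge whole patches.

Pure DOPC shows this dependence. It grows as closed spheres in low salt, but as crowded, attached hemispheres at your NaCl concentration, and tapping then sheds dense clusters. The mechanism is unproven and charged lipids may behave differently, so for your mixture this is a suspicion. If it holds, touching rims could read too bright where two labeled membranes overlap, or too dim where annexin cannot get in. You might mistake either for uneven binding.

The way to get isolated DOPC vesicles in saline is a sparse deposit followed by gentle pipetting, so try that here. Your load is 10 µg/cm², whereas a sensible starting point is 1.3 µg/cm². Dilute the stock to 1 mg/ml and spread about 5 µl on each of two films. Swell both in 1 ml for an hour. Tap one, and harvest the other only by easing 200 µl up and down just above the film. Don't sonicate either, since that risks small, damaged vesicles. Transfer with cut tips to casein-coated chambers and, before adding calcium, count single, clustered and defective vesicles. If your mixture behaves like DOPC, pipetting should give more clean singles, and you should use it for the assay.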